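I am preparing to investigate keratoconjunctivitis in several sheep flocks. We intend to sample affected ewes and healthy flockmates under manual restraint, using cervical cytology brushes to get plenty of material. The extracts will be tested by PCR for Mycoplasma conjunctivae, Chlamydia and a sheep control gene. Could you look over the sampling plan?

Your brush is chosen for a yield you have not measured. In healthy, anaesthetised cats, one small flocked swab averages five to six times more host DNA, which is reason to check in awake sheep.

In 8 to 10 healthy ewes, randomise a Copan FLOQSwab to one eye and the brush to the other, matching strokes and time. Extract as usual and compare single-copy host gene thresholds within ewes. Diagnostic sensitivity would need its own comparison in infected sheep.

Take whichever tolerated device gives clearly lower thresholds, and failing that, choose on handling and comfort.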